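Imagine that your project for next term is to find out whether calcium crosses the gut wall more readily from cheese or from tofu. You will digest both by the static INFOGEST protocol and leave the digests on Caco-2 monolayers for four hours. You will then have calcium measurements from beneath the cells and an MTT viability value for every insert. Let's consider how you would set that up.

The customary 10 kDa filtration and 1:10 dilution lowers the barrier's electrical resistance within two to four hours, usually leaving MTT acceptable. Leaking calcium can then look absorbed. So filter at 3 kDa, which protects better, dilute 1:10 and confirm calcium recovery. Divide midway and final resistance by each well's baseline, then by the matching ratio for medium-only controls. Both figures, and viability, must reach 80% of control. Labs get differing results, and some foods still fail. Test both digests on your own cells, and compare them only once they pass.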